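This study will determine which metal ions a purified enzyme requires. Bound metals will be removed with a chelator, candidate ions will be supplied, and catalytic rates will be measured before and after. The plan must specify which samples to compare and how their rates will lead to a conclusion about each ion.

The chelator can determine whether activity returns. The isolated ColT peptidase domain recovers with zinc plus calcium following overnight EDTA, but not following 1,10-phenanthroline. As laboratories report differing results, we will check this risk on our enzyme by piloting both beside a solvent-matched, unstripped control. Desalted samples will receive no metal, single ions or the combination. Rates will be normalized to the control given the combination, with rescue defined as an increase over each sample's no-metal baseline. Failure after just one chelator will not count against metal dependence. The main study will use a chelator that permits rescue.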